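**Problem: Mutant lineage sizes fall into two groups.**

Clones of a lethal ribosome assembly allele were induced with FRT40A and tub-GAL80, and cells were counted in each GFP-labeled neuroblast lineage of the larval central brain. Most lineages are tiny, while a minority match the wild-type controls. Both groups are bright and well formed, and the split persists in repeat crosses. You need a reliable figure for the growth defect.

**Likely cause:** Central brain neuroblasts can heritably silence tub-GAL80 without recombining, so a labeled lineage may still carry a working copy of your gene. Its brightness and shape will not give it away. A second UAS reporter or a test for GAL80 RNA also fails, because real and false clones give the same answer.

**Fix:** Place a marker that does not need GAL4, such as ubiquitously expressed RFP, distal to the FRT on the GAL80 arm. Score marker loss blind to the cell counts, and measure growth only in lineages that have lost it. Keep large lineages that pass, and state the number rejected. Also count clones in matched siblings that were never heat-shocked.

**If you cannot repeat the experiment:** Compute f ≈ b/m, where b and m are neuroblast clones per lobe in unshocked and shocked animals, zeros included. Mutant size is roughly (observed mean − f × control mean)/(1 − f), provided heterozygotes are normal and induction leaves background unchanged. Bootstrap over brains, and show this beside the raw mean as a sensitivity analysis.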